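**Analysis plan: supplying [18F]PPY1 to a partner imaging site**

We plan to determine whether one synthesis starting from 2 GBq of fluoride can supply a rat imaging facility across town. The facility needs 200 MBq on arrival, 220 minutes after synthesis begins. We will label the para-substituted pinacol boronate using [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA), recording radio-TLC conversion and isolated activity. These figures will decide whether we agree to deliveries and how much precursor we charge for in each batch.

**Condition to be assessed.** Every batch used for this decision will include 5 minutes of stirring copper with fluoride before the boronate is added. At 7 µmol of this precursor, omitting that step roughly halves conversion, and increasing the charge to 12 µmol makes up only part of the loss. Batches mixed all at once could therefore lead us to reject a workable delivery route or budget for precursor we do not need.

**Preparation.** The operator will follow these steps.

1. Prepare separate solutions of boronate (3 mg, about 7 µmol, in 300 µL DMA) and equimolar Cu(OTf)2(py)4 (4.9 mg in 100 µL DMA).
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and dissolve the residue in 200 µL n-butanol.
3. Introduce only the copper solution, stir for 5 minutes at room temperature, and log the start and end times.
4. Introduce the boronate, bringing n-butanol:DMA to 1:2, and stir at 110 °C for 10 minutes.
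5. Cool the vial, quench with 1 mL water, sample for radio-TLC and purify.

**Calculations.** Conversion will be product counts divided by total counts in the lane, and should be near 80%. Isolated yield will be purified activity, corrected to the start of synthesis, divided by starting activity, and should be near 50%. Only the latter includes purification losses, so it will drive the forecast:

Delivered activity = starting activity × isolated yield × 0.5^(elapsed minutes/110).

With the stir counted within the 220 minutes, the forecast is 2,000 × 0.50 × 0.25 = 250 MBq. At half the conversion and the same recovery, only about 125 MBq would arrive.

**Decision.** We will agree to deliveries if isolated yields consistently exceed the 40% needed to provide 200 MBq. Because 5 mg of precursor offers almost no advantage after a pre-stir, we will cost each batch at 3 mg.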